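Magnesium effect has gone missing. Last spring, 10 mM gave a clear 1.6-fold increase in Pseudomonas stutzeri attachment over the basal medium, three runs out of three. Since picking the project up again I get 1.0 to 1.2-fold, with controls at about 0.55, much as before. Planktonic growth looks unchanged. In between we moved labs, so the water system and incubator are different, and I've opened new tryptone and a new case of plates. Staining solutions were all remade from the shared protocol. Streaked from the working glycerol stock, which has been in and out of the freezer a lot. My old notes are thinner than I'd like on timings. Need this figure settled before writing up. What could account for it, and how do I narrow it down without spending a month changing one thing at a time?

My first suspects are harvest time and the new incubator, since an attachment advantage can fade as biofilms mature. Next come a changed working stock and the remade stain or solvent, which may differ from what you actually used last spring. Extra magnesium in the new tryptone or water is possible, but should have raised your controls.

First, look at your wells after elution. If you use ethanol and the magnesium wells stay purple, the effect may be hidden by incomplete extraction. Elute all wells again, controls included, with 10% acetic acid for an hour, and compare that fraction too, reading against an acid blank. Also check the incubator with a separate thermometer, and make fresh magnesium stock, as the chloride absorbs water in storage.

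Then run one experiment with and without 10 mM magnesium, crossing working stock against an untouched archive vial, and current medium against one made with old or borrowed tryptone and bottled ultrapure water. With four replicates, that is 32 inner wells plus blanks. Match the starting ODs and harvest separate plates at about 4, 8, 24 and 48 hours, adding an old plate if any survive. Check that the new case has the same surface treatment.

Repeat whichever condition restores the effect on three separate days, and freeze single-use aliquots. If none does, try 0 to 20 mM magnesium in defined medium, keeping a trace for growth, and report both sets of runs as a condition-dependent effect.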